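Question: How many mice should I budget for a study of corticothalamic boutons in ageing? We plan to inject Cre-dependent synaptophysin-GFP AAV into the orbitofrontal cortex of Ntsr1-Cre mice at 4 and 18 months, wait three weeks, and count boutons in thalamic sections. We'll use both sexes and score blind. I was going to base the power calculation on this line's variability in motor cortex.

Best answer: Your calculation borrows a description of the line from one area and applies it to another. A driver marks whichever cells switch on its transgene, and those needn't belong to the same layer or projection class throughout the cortex.

If your orbitofrontal cells are few, or mostly project elsewhere, thalamic counts will sit near zero at both ages. The motor cortex figures would then promise power that you don't have, and you might conclude that ageing spares a pathway you had barely labeled.

For orbitofrontal cortex this is only a suspicion, but it can happen next door, in medial prefrontal cortex. Results there are mixed and rest on few mice. Ntsr1-Cre can label a small layer 5a population that densely innervates the nucleus accumbens (line GN220), or mainly layer 6 corticothalamic cells (a line listed as GN209). Whether founder line explains this is untested.

So confirm which line you have, and run a pilot before fixing the numbers. Inject a few mice in orbitofrontal cortex and others in motor cortex, where a conventional pattern would argue against faulty mice or virus. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. Immunostain GFP and survey the brain every 300 micrometers, including both accumbens and thalamus. If you find layer 6 cells with plentiful thalamic boutons, base your sample size on that pilot. Otherwise, try FoxP2-Cre and check it in the same way before ageing a cohort.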